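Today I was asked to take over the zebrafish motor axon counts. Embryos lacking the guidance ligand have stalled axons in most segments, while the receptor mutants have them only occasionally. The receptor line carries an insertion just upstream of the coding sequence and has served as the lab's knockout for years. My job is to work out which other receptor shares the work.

Possibly none does. This insertion spares the coding sequence, and a trickle of receptor could guide most axons correctly. I will blot embryos at the outgrowth stage against wild type. Unless that rules out leftover protein, I will make a coding deletion and confirm that the protein disappears. Then I will count affected embryos and stalled axons in the deletion, insertion, ligand null and wild type side by side. Only if the verified null is still milder than the ligand mutant does this gap justify chasing another receptor.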